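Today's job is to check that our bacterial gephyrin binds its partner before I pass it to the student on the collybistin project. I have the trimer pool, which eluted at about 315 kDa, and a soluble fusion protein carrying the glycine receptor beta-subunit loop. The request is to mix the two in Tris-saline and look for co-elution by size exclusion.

Trimers in plain buffer would worry me if the partner were SH3-lacking collybistin, because that assembly needs higher gephyrin oligomers or brain lipids to survive the column. My partner is the receptor loop, which binds trimeric gephyrin well without either. I can use this pool as it is. I will incubate the mixture on ice, spin it, and run it alongside each protein alone. If a gel shows the loop fusion moving into the gephyrin fractions, and the fusion tag alone does not, I will report binding.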